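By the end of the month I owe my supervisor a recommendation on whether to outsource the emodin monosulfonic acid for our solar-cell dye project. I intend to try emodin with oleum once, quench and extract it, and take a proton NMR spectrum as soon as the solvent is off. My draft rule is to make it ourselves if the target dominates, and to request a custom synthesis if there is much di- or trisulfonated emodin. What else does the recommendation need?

My rule needs to say when the spectrum is taken. Worked-up crude from emodin and oleum does not hold its composition. About three hours in acetonitrile/hexane at room temperature removes the excess sulfonic acid groups from the di- and trisulfonated compounds and leaves a single monosulfonic acid. As drafted, my rule could have us paying a contractor because of impurities that would be gone in an afternoon.

I'll keep the early spectrum for comparison, stir the residue under those conditions, and measure again at one and three hours. Then I'll run a silica column in 10:1 ethyl acetate/ethanol and weigh the product. Something near a three-quarters yield is what I should expect. The device work needs a defined compound, so I'll also book carbon and two-dimensional NMR to confirm where the group sits.

I won't claim that this beats a milder sulfonation, since that hasn't been established. My supervisor only needs to know whether we have a workable supply. I'll rewrite the rule around the spectrum after stirring and the isolated mass, and recommend making the dye ourselves if that mass covers our needs.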